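# Loading smURFP with biliverdin in E. coli

When you co-express the fluorescent protein smURFP with heme oxygenase, strong induction can leave most of it without its biliverdin chromophore. The usual approach is to induce strongly for yield, trust the enzyme to supply enough biliverdin, and treat loading as fixed, perhaps at one biliverdin per dimer. But loading can change severalfold with induction, and both sites in a dimer can fill. The evidence is limited to one purification per condition.

One plausible explanation is that protein synthesis outruns biliverdin supply, although strong induction could instead produce protein that attaches biliverdin poorly, for example through oxidation of the attachment cysteine. Lower induction helps either way, so start there.

1. **Use less inducer.** Induce with 0.002% arabinose instead of 0.02%. This can raise loading from roughly a fifth of chains to roughly nine in ten. The effect is known for dimeric smURFP expressed with Synechocystis HO-1 from one pBAD plasmid in TOP10 cells, grown in LB at 37 °C for 72 hours. Whether it carries over to other proteins, strains, promoters or growth conditions isn't established.

2. **Compare before scaling up.** Expect less total smURFP, though how much less isn't established. Purify small cultures grown with your usual inducer concentration and with tenfold less. Compare protein yield and A642/A280, which tracks relative loading. Use intact-protein LC-MS when you need the actual fraction loaded.

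3. **Add biliverdin for near-complete loading.** Shake 40 µM purified, weakly induced smURFP with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C. Then repurify the His-tagged protein on nickel resin to remove free biliverdin. This procedure as a whole can take a mostly loaded preparation to near saturation, filling both sites in nearly all dimers.

Whether this incubation rescues a poorly loaded, strongly induced batch isn't established, so try an aliquot first. If A642/A280 rises substantially after repurification, confirm covalent attachment by LC-MS, then treat the rest. If it does not rise, use LC-MS to distinguish protein that is already saturated from protein that fails to attach biliverdin.

Keep your usual induction if it already gives the loading you need. Otherwise, adopt tenfold less inducer if A642/A280 rises at an acceptable yield, and spend the extra day on biliverdin incubation and repurification when you need nearly every site filled.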